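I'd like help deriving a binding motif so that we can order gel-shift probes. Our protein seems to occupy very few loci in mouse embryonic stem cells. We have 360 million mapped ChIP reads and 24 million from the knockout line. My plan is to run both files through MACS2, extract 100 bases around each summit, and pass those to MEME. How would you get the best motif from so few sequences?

Secure the site list first. At a fifteenfold depth imbalance, MACS2's scaling can leave you about half the peaks that subsampling would, starving MEME of examples.

1. Most importantly, draw five subsets of 36 million reads before deduplication, using `samtools view -b -s 1.1`, then 2.1 through 5.1.
2. Call each against the knockout at q = 0.05. Run the full library too, and drop its list if it is shorter. Evidence for this loss is limited to one factor and early MACS2, so do check.
3. Get fragment length L from strand cross-correlation, then recall the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`.
4. Keep peaks consistently passing an irreproducible discovery rate of 0.01 across all pairs. If these disagree with the default subset calls, try other depths.
5. Inspect tracks near related genes, keeping weak additions separate.
6. Confirm sites by biological replicate or ChIP-qPCR against the knockout, since subsets share artifacts.

Then run MEME on the confirmed summits, counting each site once, and design your probes.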